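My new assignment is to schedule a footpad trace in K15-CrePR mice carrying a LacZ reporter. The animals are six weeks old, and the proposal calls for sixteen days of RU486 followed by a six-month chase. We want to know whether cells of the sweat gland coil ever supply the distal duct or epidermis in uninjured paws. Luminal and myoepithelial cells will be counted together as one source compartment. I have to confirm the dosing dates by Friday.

Induction age would worry me if we needed to attribute descendants to luminal cells. K15 appears to broaden as the glands mature, so adult dosing also marks long-lived myoepithelial cells, which can mimic luminal bipotency. For that question I would dose on postnatal days 5–9 and age the mice afterward.

Here the source is the whole coil. A marked myoepithelial cell is part of the population we mean to follow, and early induction could leave that layer out. The adult schedule is right, so I will confirm the sixteen days as proposed.

I will collect some paws shortly after dosing and the rest six months later, each with age-matched, separately housed vehicle controls. Labeling with this line varies between labs, so I will check the first set with K8 and smooth muscle actin to confirm that both layers are marked, and make sure that the distal duct and epidermis start unlabeled. Then I will score the three regions separately and report the outcome for the coil as a whole, without assigning it to either layer.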